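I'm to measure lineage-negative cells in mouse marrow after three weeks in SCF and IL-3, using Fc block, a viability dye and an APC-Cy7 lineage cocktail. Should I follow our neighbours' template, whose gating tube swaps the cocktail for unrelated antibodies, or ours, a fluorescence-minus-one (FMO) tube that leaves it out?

Dead cells are the obvious worry, but the dye excludes them. What bothers me is that our control lacks the entire reagent, so anything the material does merely by being there will pass for recognition. Luminescence assays for tagged proteins in delivery particles have this problem: untagged particles give signal too, which a buffer blank never reveals.

My cultures will be rich in mast cells, which bind antibodies nonspecifically, and I can't rely on Fc block to stop them. Their broad, dim staining would cross the FMO boundary, turning negatives into apparent lymphoid or erythroid cells.

I'll take the neighbours' route, keeping the rest of the panel and matching each substitute for isotype, fluorochrome and concentration. Heparin goes in with the block, at the lowest dose that brings isotype staining near the FMO without dimming true positives in fresh marrow. My boundary goes above whatever dim staining remains in that isotype tube.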